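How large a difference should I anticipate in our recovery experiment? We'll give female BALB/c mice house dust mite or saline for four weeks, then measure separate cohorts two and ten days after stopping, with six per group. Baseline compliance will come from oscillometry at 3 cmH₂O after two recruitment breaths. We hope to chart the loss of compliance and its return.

You would be following a change in the whole organ through a very small window on its behavior. If that window barely shows the abnormality at its worst, illness and recovery will look much the same.

Your window is a small oscillation in a freshly recruited lung. Expect only about a 3% deficit on day two, which takes well over a hundred mice per group to detect. Your time course will probably look flat, suggesting that there was nothing to recover from. Yet full-range compliance from degassed lungs is about 35% down at that stage, and roughly half of that deficit remains on day ten. Degassing probably helps by standardizing the initial air volume, and recruitment may also conceal abnormalities from oscillometry.

Build the time course on the full-range maneuver, which is terminal and so suits your separate cohorts. After oscillometry, keep the mouse deeply anesthetized, ventilate with pure oxygen for about five minutes, and seal the airway for five. Inflate slowly to 40 cmH₂O, deflate to −10, and take the deflation slope around 3–7 cmH₂O. Six per group should do for day two, but allow about twelve for day ten.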